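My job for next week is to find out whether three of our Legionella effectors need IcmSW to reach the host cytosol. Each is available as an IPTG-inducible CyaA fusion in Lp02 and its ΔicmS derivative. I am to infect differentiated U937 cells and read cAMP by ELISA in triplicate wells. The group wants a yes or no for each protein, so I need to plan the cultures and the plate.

My habit would be to grow everything to post-exponential phase, but that won't do here. The coupling protein DotL declines in stationary ΔicmS cells while holding steady in wild type. Even perfectly matched cultures would differ in two proteins, and I could blame IcmS for a drop in an effector that never needed it.

So harvest time matters most. Dot/Icm is already working in late exponential phase, which I'll locate on our growth curves. I'll add IPTG in early exponential phase, allow 2.5 hours, and collect both strains in that late exponential window for a 1 hour infection.

I also need RalF as my independent control, SdeA as my dependent control, a secretion-deficient strain for background, and blots showing that each fusion is equally abundant in both strains. After subtracting background from both readings, I'll divide mutant cAMP by wild-type cAMP.

If RalF comes out low, I'll hold off and check DotL, viability and the strain. If it is near one and SdeA is far below, I'll score my three against them.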